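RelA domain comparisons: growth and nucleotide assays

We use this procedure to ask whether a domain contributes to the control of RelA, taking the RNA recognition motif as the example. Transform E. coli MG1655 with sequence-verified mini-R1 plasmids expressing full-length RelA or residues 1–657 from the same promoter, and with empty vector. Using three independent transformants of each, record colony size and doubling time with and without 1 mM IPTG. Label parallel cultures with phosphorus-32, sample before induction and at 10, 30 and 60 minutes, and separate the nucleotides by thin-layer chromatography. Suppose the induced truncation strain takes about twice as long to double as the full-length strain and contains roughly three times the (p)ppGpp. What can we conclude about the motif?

Let's imagine that we credit the motif with restraining RelA and turn out to be wrong, although the sequences, empty vector and uninduced cultures all looked fine. Working backwards from the spot on the plate, we have two things we never measured: how much enzyme was there, and which enzyme made the nucleotide.

Take abundance first. A shared promoter doesn't guarantee equal protein. To explain threefold more (p)ppGpp with unchanged regulation, though, we would need roughly threefold more truncated protein, and more still if native RelA and SpoT supply much of the baseline. Our constructs share a low-copy replicon and the same start of the coding sequence, and differ only by a small C-terminal domain. Such a deletion is more likely to leave stability alone or reduce it. If the gap is already present at 10 or 30 minutes, the full-length protein would have to be unusually short-lived for turnover to explain it. A large excess is therefore unlikely, and an immunoblot against the shared N-terminal region would confirm that.

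Now we ask who made the nucleotide. MG1655 keeps its own relA, and ppGpp stimulates RelA, so the native enzyme could amplify the signal. But it is present in both strains, and something about the truncation must start the rise. Our protein retains an intact synthetase and has lost part of its regulatory region, which makes loosened control the simplest trigger. Native RelA could affect the size of the response without changing that reading, and a relA deletion host would show its share.

So we can conclude that the motif very likely helps keep RelA activity in check in unstarved cells, with the extra (p)ppGpp accounting well for the slower growth. We shouldn't read threefold as the change in specific activity, and we haven't determined whether the restraint works through contacts within RelA or through its interaction with ribosomes and tRNA.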